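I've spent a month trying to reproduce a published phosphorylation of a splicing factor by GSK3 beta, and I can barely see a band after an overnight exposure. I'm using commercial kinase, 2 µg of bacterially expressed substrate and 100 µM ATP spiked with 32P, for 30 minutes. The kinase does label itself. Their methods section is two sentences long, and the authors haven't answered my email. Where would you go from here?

My best bet is that your substrate needs priming. GSK3 beta strongly prefers a serine or threonine with a phosphate already four residues downstream, which bacterial protein lacks. The authors may have used protein from eukaryotic cells, or a kinase prep carrying a priming activity.

Look for that spacing around the reported site and choose a priming kinase to suit, such as a CDK, ERK or DYRK1A for proline-directed sites, or SRPK1 for RS repeats. Prime with 200 µM cold ATP for an hour at 30 °C, ideally on beads so you can wash the kinase away, then add GSK3 beta and label. Include lanes with each kinase alone.

In the same experiment, test a primed glycogen synthase peptide, because autophosphorylation says little about activity towards substrates. If that is weak, replace the enzyme. Boost sensitivity too, using 10 to 20 µM ATP with 5 to 10 µCi per reaction, and check by Coomassie that your substrate is full length, since splicing factors often get clipped in bacteria.

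If the priming kinase isn't obvious, immunoprecipitate tagged substrate from cells treated with CHIR99021, wash well, and assay it with and without lambda phosphatase pretreatment, removing the phosphatase first. Losing the signal supports priming. If both routes fail while the peptide works, I'd stop optimising and have your supervisor write to the senior author. Ask how both proteins were made and tagged, since a GST-kinase prep can sometimes label a substrate that the untagged kinase doesn't.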